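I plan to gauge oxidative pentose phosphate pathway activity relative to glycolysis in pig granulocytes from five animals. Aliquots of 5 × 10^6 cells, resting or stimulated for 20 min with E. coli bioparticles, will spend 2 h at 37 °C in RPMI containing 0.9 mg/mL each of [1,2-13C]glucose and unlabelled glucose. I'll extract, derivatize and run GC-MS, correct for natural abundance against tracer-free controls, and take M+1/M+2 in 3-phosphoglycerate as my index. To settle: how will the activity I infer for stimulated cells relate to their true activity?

Your index assumes that a labelled glucose passes through the oxidative branch at most once, losing C1 and giving M+1, while glycolysis preserves M+2. However, the fructose-6-phosphate returned by the pathway carries much of its surviving label at C1. If it isomerizes to glucose-6-phosphate and is oxidized again, that label leaves as CO2, and the extra turn adds little or no M+1.

This would hardly matter if only a few percent of hexose phosphate were oxidized. But the bioparticles trigger a respiratory burst, whose NADPH demand can drive net reversal of the isomerase, and granulocytes need little ribose, so most pentose returns. Recycling should therefore be substantial precisely in your stimulated cells.

The unlabelled glucose, and any unlabelled carbon from RPMI, glycogen or the particles, mainly adds M+0 and largely cancels from the ratio. Transketolase and transaldolase exchange can create some M+1 without oxidation, but that matters most against the low resting signal.

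Expect the ratio to rise on stimulation but to underestimate true activity, possibly severalfold, because it flattens as cycling increases. For a quantitative answer, measure hexose and pentose phosphate labelling too, add parallel tracers such as [4,5,6-13C]- and [U-13C]glucose, and fit a model that allows recycling and reversible exchange.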